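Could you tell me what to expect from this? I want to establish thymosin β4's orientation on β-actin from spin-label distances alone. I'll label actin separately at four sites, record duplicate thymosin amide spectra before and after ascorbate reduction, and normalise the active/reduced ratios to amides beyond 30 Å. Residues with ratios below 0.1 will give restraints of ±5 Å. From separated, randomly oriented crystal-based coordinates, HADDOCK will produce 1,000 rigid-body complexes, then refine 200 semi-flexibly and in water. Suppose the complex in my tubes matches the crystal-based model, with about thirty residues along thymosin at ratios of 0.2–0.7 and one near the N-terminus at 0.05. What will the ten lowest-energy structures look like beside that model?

I'll start by counting what actually reaches HADDOCK. Only ratios below 0.1 become restraints, so the residue at 0.05 qualifies and the thirty at 0.2–0.7 are discarded. Four labelling sites have then produced a single distance. The duplicates could agree, reduction could be complete and normalisation could be perfect without revealing this, because the information is lost afterwards.

How much can one distance do? It holds one N-terminal amide within a shell about 10 Å thick around one label. Placing a rigid body takes six degrees of freedom, so thymosin can still pivot about that point and send its C-terminus almost anywhere on the nearby surface. The discarded ratios are also the most informative ones, since intermediate values convert reasonably well into distances, whereas a nearly vanished peak mainly gives an upper bound.

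Could the scoring rescue it? Crystal-based coordinates retain some shape complementarity, so a near-native pose might turn up. But I wouldn't expect 1,000 barely guided trials to seat a long, extended peptide reliably, and refinement won't turn around a misplaced one. Even a convincing cluster would owe its orientation to the starting conformations and energy function, so it would not establish orientation from spin-label distances.

I expect the ten lowest-energy structures to keep that N-terminal residue near its label while the rest of thymosin points in different directions, mostly far from the crystal-based model, with few or no restraint violations. That scatter would arise even though the complex in the tubes matches the model. I'd convert the 0.2–0.7 ratios into distances using the reduced-state linewidths and the complex's correlation time, with bounds of roughly ±4–5 Å. I'd use the 0.05 residue as an upper bound only and unaffected residues as lower bounds. With restraints spread along thymosin from several labels, the docking should converge near the model.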